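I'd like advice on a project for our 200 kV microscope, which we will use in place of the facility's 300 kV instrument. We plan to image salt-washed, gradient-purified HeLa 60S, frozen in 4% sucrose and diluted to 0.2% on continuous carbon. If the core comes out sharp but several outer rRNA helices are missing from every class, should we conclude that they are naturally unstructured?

No. Whichever microscope you use, frozen 60S prepared with so little sucrose can aggregate and lose peripheral order around a sharp core.

Split a fresh pool between your protocol and one with about 12% sucrose in the stock and 1.2% on the grid. Raise both, as the evidence is limited and the important stage is unknown. Check clumping on duplicate grids, then compare maps at matched particle numbers, filtered to about 6 Å. Returning helices implicate preparation, while continued absence leaves the question open. Hold the claim and run this comparison.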